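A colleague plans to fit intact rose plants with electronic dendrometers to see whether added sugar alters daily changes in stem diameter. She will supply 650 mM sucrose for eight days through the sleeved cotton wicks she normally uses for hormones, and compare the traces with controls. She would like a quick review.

I would change the feeding route. In roses, evaporation crystallizes sugar feeds of at least 300 mM along even protected wicks. Any resulting shortfall is unproven, but unchanged traces would be ambiguous.

Cut one leaf back to its two basal leaflets, immediately immerse the cut central stalk in a supported 1.5 mL reservoir, and keep it submerged. Treat mannitol controls likewise. Include about 3% of the sugar as ¹³C-sucrose, and before accepting a negative result, confirm stem enrichment on days four and eight against plants given water through the same route.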